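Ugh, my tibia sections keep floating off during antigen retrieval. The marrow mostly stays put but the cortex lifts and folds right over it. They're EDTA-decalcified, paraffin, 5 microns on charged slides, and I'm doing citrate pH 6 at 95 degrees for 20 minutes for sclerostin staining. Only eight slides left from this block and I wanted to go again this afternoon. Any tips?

The 95 degree retrieval is the likeliest culprit, because it shrinks cortical collagen and pulls it off the glass. For this afternoon, I'd switch to enzyme retrieval and risk only two slides.

- Bake them at 60 degrees for an hour or two before dewaxing, since incomplete drying is the next most likely cause.
- Give one proteinase K at about 10 to 20 micrograms per ml for 10 minutes at 37 degrees, or your antibody's recommended enzyme treatment. Rinse promptly, as overdigestion damages both tissue and epitope.
- Give the other no retrieval, since some sclerostin antibodies work well without it on EDTA-decalcified bone.
- Keep the slides flat for incubations and wash gently, without a shaker or a jet aimed at the tissue.

Look for staining in mature cortical osteocytes, with largely negative marrow. If a slide carries two sections, separate them with a hydrophobic pen and use one as a no-primary control. Better still, try the conditions on a spare block processed the same way and save all eight.

If the tissue stays on but the signal is weak, use your citrate at 60 degrees overnight in a sealed jar, and let it cool before lifting the slide out. That's much kinder to bone, and it would be my first choice if you already know this antibody needs heat. You could start a spare tonight so that it's ready in the morning.

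If the cortex lifts even without retrieval, the problem is adhesion or the block itself. Dry the remaining slides overnight at 37 to 45 degrees and bake them before trying again. For future sections, use a strongly adhesive slide, drain the water from underneath, and keep gelatin out of the water bath when using charged glass. If the cortex felt gritty or chattered during cutting, residual mineral is probably contributing, so give the next tibias longer in EDTA.

Hang on to the folded slides too, as any flat stretch of cortex can still tell you whether the antibody works.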